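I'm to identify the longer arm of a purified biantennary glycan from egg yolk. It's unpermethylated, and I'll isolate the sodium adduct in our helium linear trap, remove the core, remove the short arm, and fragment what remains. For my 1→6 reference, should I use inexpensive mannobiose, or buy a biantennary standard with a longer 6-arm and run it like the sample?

Protonated ions might follow other rules, but isolating the sodium adduct leaves them behind.

What bothers me more is that the cheap reference arrives ready-made, while my analyte is carved out of something larger. An empirical fingerprint can reflect preparation as well as structure, so a mismatch needn't mean a different linkage.

Mannobiose never had a branch. My ion, if the 6-arm is longer, will just have lost its 3-arm. For unexplained reasons, that changes the 60, 90 and 120 Da losses from about 5:3.5:1 to about 4:6:1. Beside mannobiose, a pure 6-arm isomer would look partly 1→3.

I'll buy the branched standard, which also tests those thinly supported ratios on our trap. A leading 90 Da loss won't count as 1→3 unless it reaches five times each of the other two. Then I'll return to the intact glycan and remove the core last. If the 6-arm is longer, 4:6:1 should fall back to about 5:3.5:1.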